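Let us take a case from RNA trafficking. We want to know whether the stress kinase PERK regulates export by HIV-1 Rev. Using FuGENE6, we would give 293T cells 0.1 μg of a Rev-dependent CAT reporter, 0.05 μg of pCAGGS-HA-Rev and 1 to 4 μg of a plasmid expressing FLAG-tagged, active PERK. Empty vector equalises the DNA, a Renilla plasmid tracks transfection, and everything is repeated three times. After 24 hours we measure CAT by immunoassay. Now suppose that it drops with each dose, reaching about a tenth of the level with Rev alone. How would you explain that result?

The CAT signal begins as plasmid entering cells. Total DNA is constant, so delivery should be similar, although promoter competition could reduce transcription somewhat. The transcript is then spliced, retained and degraded, or exported by Rev. Only exported RNA that is translated reaches the immunoassay.

Translation is where PERK acts. It phosphorylates eIF2α and suppresses initiation, so correctly exported CAT RNA can sit unread or collect in stress granules. Rev must also be translated, and less Rev leaves more reporter RNA in the nucleus, particularly because it has to multimerise. With a 20- to 80-fold excess of active kinase plasmid over Rev plasmid, these losses could readily produce a tenfold fall.

At harvest, stressed cells that have detached may take further CAT with them. Renilla comes from the same transfected cells and also needs translation, so it will probably fall too. Dividing by it cannot reliably isolate export, because CAT is hit twice and the proteins differ in stability.

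The likeliest explanation is therefore general translational inhibition, compounded by reduced Rev, and the result does not show regulation of export. Raw Renilla values, an HA-Rev blot, a Rev-independent CAT reporter and kinase-dead PERK would test this. An export claim requires a lower cytoplasmic-to-nuclear ratio of unspliced reporter RNA at matched Rev levels.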